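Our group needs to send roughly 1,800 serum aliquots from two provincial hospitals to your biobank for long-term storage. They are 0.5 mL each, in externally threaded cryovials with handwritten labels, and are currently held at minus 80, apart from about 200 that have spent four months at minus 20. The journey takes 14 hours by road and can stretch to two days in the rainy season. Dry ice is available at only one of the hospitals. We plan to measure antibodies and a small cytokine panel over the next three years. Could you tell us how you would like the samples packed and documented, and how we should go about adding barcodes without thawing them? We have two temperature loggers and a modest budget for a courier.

Please send everything on dry ice, ideally in the dry season, and leave the barcoding to us on arrival. If you must label first, work one box at a time on dry ice, wiping off frost and using cryogenic labels made for frozen surfaces. Keep the handwriting visible.

Pack the vials in numbered cryoboxes, inside leakproof bags with absorbent, in insulated shippers that can vent. Allow four days of cooling, roughly 20 to 25 kg of dry ice per shipper, with a logger rated to minus 80 in each. Use a courier trained for UN3373 and UN1845, and depart early in the week.

Have the courier collect extra dry ice at the first hospital and carry it to the second. If that is impractical, hire a charged liquid nitrogen dry shipper. Two consignments, with each patient's aliquots split between them, protect against total loss.

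Email us a manifest beforehand with coded ID, collection date, box position, storage history and thaw count, plus ethics approval and a signed transfer agreement. Photograph each box to help resolve unclear labels.

Move the 200 aliquots held at minus 20 to minus 80 now, boxed separately and flagged. Their antibodies should be fine, but cytokines may have degraded, so exclude them from the main cytokine analysis.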